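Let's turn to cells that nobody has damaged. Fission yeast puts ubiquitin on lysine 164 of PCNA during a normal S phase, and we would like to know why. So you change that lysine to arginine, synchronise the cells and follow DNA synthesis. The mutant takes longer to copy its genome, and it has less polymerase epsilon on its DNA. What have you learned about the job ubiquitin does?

If you answer that ubiquitin speeds replication by holding polymerase epsilon in place, you have probably mistaken a faulty clamp for a missing signal. All you can say is that this allele hampers replication and is likely hypomorphic.

Leave the lysine alone and remove the ubiquitin ligase, Rad18. Bulk synthesis barely changes, and the polymerase stays bound. Remove the SUMO ligase, Pli1, and it stays bound again. Not every lab gets the same answer, so run those controls yourselves.

Here is your rule. Put wild type, K164R, both deletions and the rad18Δ K164R double side by side. Ask separately when S phase starts and how fast it goes. Blame lost ubiquitylation only when rad18Δ and K164R both show the defect and combining them adds nothing.

Then make rad18Δ your working strain. Sequence its BrdU-labelled DNA and compare it with wild type when each has copied a quarter, half and three quarters of its genome. Expect late regions to fall behind. Expect less loaded PCNA and more single-stranded gaps, too. Those quieter changes are what losing ubiquitylation looks like.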